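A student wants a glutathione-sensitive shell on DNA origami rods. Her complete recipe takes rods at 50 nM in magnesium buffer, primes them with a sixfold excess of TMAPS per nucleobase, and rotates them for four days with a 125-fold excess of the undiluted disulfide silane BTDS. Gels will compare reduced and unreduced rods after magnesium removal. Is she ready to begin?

A shell's function here depends on a slow, bulky precursor. Such precursors can lose out to faster ones, which probably build a network first. Thus tetraethyl orthosilicate can leave a coating resistant to glutathione despite five times as much BTDS, although findings vary among laboratories and any blend needs testing.

That outcome requires a competitor, and after priming her recipe adds only BTDS. Its high dose and long incubation already suit slow growth. She should proceed as written, rotating for the full four days. Her planned gels should show unreduced rods surviving magnesium removal and reduced rods falling apart.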